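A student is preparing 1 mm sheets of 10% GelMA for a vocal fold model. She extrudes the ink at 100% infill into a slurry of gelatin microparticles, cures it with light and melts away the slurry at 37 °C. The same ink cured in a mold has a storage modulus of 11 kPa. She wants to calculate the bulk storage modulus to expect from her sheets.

Start with how each sample forms. A casting cures as a continuous network. A printed filament cures among gelatin particles, some of which probably become enclosed and later melt. Full infill therefore does not guarantee a continuous solid.

Write G′(print) = G′(cast) × D × S, where D represents lower polymer concentration and S represents any further loss from interrupted load paths or incomplete curing.

Assuming slight dilution and a few pores makes the product about one third. Even allowing for prints swelling about twice as much, which halves their concentration, a concentration-squared law gives only D = 1/4. Such prints can be over ten times softer, so S cannot be assumed close to one, and swelling does not determine it.

The product must therefore be calibrated as a whole. Define R = 1/(D × S) and provisionally take R = 15–20. Then G′(print) = 11 kPa/R, or roughly 0.6–0.7 kPa, possibly less.

This range is empirical and narrowly supported, so it fixes only the order of magnitude. She should obtain her own R by measuring castings and three independent batches of released prints under identical conditions at 37 °C.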